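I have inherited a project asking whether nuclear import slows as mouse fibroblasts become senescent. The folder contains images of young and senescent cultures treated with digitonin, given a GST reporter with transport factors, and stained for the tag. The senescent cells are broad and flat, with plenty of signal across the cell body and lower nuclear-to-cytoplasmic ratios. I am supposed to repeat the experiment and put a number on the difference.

I cannot trust that denominator yet. Free reporter should have washed away, so the remaining cytoplasmic signal may be protein adhering to remnants. If senescent cells hold more of it, I would report an import defect that isn't there.

I will add 0.01% Triton X-100 from an intermediate stock to the transport mix and incubate for 60 minutes at room temperature. My instinct is to spare the envelope and use 0.1% BSA instead. But nuclei can exclude antibodies and accumulate cargo in so little Triton, and that much BSA may be inadequate. The proper fallback is 1%, which may leave slightly more haze.

The evidence is thin and comes from human cells, so I will compare Triton, 1% BSA and no blocker at both ages, with imaging held constant. After the hour, I will stain for PARP without permeabilizing again, expecting nuclear staining only in a 0.25% Triton control. I also need exclusion of a reporter-sized dextran and dependence on receptors and energy. Then I will score at least 30 cells per group in the cleanest intact condition.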